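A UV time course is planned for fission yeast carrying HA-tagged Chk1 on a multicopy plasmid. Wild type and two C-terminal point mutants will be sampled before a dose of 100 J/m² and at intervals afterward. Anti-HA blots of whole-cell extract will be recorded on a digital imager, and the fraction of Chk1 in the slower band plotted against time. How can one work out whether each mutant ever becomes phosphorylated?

An anti-tag blot registers phosphorylation only when the modified protein is both plentiful enough to see and separated from the unmodified band. A damage-induced shift therefore counts as a positive, but a flat time course is ambiguous. Wild type cannot resolve the ambiguity, since its shift proves only that its own response is visible. Indeed, multicopy Chk1-D469G is phosphorylated after UV with no shift in whole-cell extract, probably because the modified form is scarce.

The procedure for a nonshifting mutant that retains serine 345 follows from those two requirements.

1. To see a minor form, enrich the protein. Harvest untreated cells and irradiated cells at the wild-type peak, and lyse with phosphatase inhibitors. Rotate 10 mg of protein with 100 µL of F7 anti-HA in 500 µL for one hour at 4°C, then for another cold hour with 50 µL of protein A beads. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.

2. To stop depending on separation, detect the phosphorylated site itself. Run 55 µL on an 8% gel and blot with anti-phospho-S345 (SN252-1, 1:1000).

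3. Lost protein also gives a blank, so measure recovery. Run another 55 µL likewise and blot with anti-HA (Y11, 1:1000).

4. A band needs reference points, so process wild type and nonphosphorylatable S345A in parallel. Repeat if either control fails or recovery is poor.

Any reproducible, UV-induced band absent from S345A then means phosphorylation, however faint, though it does not explain the missing shift. A blank with comparable recovery and a strong wild-type signal means only "no detectable S345 phosphorylation" at that time, because this blot has its own detection limit. Put every mutant with a flat curve through these steps before classifying it.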